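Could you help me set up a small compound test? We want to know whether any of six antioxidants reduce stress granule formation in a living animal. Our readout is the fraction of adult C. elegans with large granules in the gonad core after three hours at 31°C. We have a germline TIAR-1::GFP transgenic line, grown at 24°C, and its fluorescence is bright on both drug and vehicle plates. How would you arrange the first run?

Change the growth temperature first. Rearing at 24°C keeps transgenes bright but nearly abolishes large core granules. Expect them in fewer than one in ten vehicle animals, which leaves an inhibitor almost nothing to reduce. Oocyte granules and heat-shock reporter induction would still look normal, so neither would warn you.

1. Raise every group, well fed, at 20°C from hatching. If your transgene fades, use endogenously tagged TIAR-1 or CGH-1 staining.
2. Pick mid-L4 larvae onto drug or vehicle plates and hold them at 20°C for 18–20 hours.
3. Submerge the sealed, seeded plates at 31°C for three hours, keeping a duplicate of each at 20°C.
4. Image at once and grade core granules as large, small or absent. Leave oocytes and perinuclear P granules out of this score.

Run vehicle alone first, and use those images to fix your size cutoffs. Add the compounds once roughly nine in ten heated animals respond and hardly any unheated ones do. Evidence for the rearing effect is narrow, but an extra vehicle plate grown at 24°C will test it in your line.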